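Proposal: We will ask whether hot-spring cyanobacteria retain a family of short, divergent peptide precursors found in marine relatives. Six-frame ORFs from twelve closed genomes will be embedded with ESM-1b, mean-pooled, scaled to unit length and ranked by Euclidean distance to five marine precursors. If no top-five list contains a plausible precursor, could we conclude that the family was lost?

Review: The scaling step makes every vector equally long before a search through an enormous background. Any distinction carried by length then disappears, which may allow unrelated sequences to displace true relatives.

Here it also makes the Euclidean ranking exactly the cosine ranking. Cosine can miss genuine microcins with every query, although the cause is unproven and other labs' findings vary. I suspect the same risk for these precursors, in which case a retained family would be reported as lost.

Please remove the scaling and use Manhattan or Euclidean distance on the raw averages. Check both against the proposed ranking in complete marine genomes, excluding self-matches. A suitable metric should place known precursors within the top five. Search the hot-spring genomes with one that passes, and describe an empty result as "not detected".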